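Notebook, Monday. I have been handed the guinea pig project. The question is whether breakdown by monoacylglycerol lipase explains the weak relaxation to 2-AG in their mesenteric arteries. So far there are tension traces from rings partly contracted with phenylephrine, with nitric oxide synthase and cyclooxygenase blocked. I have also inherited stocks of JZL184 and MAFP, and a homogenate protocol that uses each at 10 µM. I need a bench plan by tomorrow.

Can I borrow that concentration? A homogenate has no contraction to lose, but my whole readout depends on one. In rat mesenteric arteries, JZL184 above 300 nM and MAFP above 30 nM may lower tone unaided. That would resemble the very enhancement I am seeking, and extra phenylephrine would not undo the drug's action. Those limits are loosely established even in rats, so I must test them here.

1. I will begin with 300 nM JZL184 or 30 nM MAFP for 40 minutes. Covalent binding should let inhibition build during the wait.

2. Before anything else, I will compare inhibitor alone against vehicle in contracted rings over a full curve's duration. Any extra loss of tone means lowering the concentration and repeating. Everything downstream depends on this.

3. I will build cumulative 2-AG curves from 1 nM to 10 µM. Percentage relaxation is 100 × (contracted tension − current tension)/(contracted tension − baseline tension).

4. If the curves level off, I will compare pEC50 values with vehicle. Otherwise I will use areas under the curves.

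5. I will look for enhancement with both drugs, since MAFP also hits other hydrolases. Neither should enhance anandamide, my specificity control.

6. I will test the pathway with 3 µM capsazepine, or 10 µM capsaicin for 30 minutes followed by washout. If sensory nerve TRPV1 carries the response, as in rats, it should almost vanish. Relaxation surviving capsaicin could come from the breakdown product arachidonic acid, which relaxes rat arteries above 1 µM.

7. If there is no enhancement, I will extend the incubation or check inhibition before raising the dose. For that check, I will incubate arterial homogenate with 1 µM deuterated 2-AG for 20 minutes and measure remaining labelled 2-AG plus 1-AG by mass spectrometry. I expect little to survive without inhibitor, and clearly more if the drug works.

Even a clear shift will not entitle me to claim complete inhibition.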